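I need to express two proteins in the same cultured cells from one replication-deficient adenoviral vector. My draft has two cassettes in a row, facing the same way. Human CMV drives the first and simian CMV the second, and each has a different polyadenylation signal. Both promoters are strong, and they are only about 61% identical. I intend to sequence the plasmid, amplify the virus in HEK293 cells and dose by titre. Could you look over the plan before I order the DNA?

Replace simian CMV with an unrelated promoter such as human EF1α, even if expression falls somewhat, and keep the different polyadenylation signals.

Despite their divergence, human and simian CMV can recombine as the virus grows, probably through short conserved stretches. This leaves one hybrid promoter driving the second gene. The first gene can be almost gone within three passages. Your checks would miss this because the plasmid can stay intact in bacteria and the deleted virus still gives a titre.

The evidence for this pair is thin and gives no general rate, and EF1α needs verifying in each construct. Extract DNA from purified virus at your working passage and digest it beside the plasmid, using enzymes that release the first gene as its own fragment. Look for new bands and for fading of that fragment relative to the backbone.

Before dosing, measure the ratio of first gene to backbone by quantitative PCR, and divide the viral ratio by the plasmid ratio. The result is an upper bound on the intact fraction. Rebuild if the loss is substantial.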